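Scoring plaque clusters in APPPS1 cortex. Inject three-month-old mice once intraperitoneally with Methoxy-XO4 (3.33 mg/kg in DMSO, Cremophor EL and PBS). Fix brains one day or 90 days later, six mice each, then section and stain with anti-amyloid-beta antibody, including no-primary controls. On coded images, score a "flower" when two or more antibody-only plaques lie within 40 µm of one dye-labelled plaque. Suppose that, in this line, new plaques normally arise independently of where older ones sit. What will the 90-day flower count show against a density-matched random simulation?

What am I actually seeing in these images? Dye marks fibrillar amyloid present at injection, and antibody marks deposits present at death. APPPS1 cortical plaques are mostly compact and label well, and the dye persists in their cores for months, so antibody-only plaques at 90 days should mostly be new. The one-day group tells me how many escape labelling at the outset.

Could the dye itself create flowers? Amyloid-binding compounds can affect aggregation, but here it would have to promote separate deposits tens of micrometres from a labelled core. After one small dose, free dye clears quickly, and what remains is bound within the old plaque and becomes overgrown. I see no plausible sustained source of nucleation at that distance. A slight change in overall deposition would largely be absorbed by matching the density.

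Could growth imitate the signal? An old plaque acquires a dye-negative rim, and a section through an irregular edge could show apparently separate pieces. But a flower needs two such pieces beside a labelled core, and most rim will be visibly continuous with that core. I would count only distinct deposits, checking through the section depth, and expect the remaining error to be small.

With no attraction at all, I would still see flowers. Many plaques form between three and six months in this line, and some will land near old ones by chance. For illustration, an average of 0.5 new plaques per neighbourhood gives about 9% of old plaques two or more neighbours.

Given independent formation, I expect the 90-day flower count to match the random simulation within sampling error, while clearly exceeding the near-zero one-day count. The simulation should use the same cortical regions, plaque sizes and scoring rule. Flowers alone would not be evidence of local seeding.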